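When each farmer ranks a few varieties, two-stage analysis tends to underestimate the genetic standard deviation (SD) if it is around twice the residual SD or more and replication is limited. This analysis estimates variety means from the ranks, then weights them by precision to estimate their spread. Wide genetic differences seem like the easy case, and they do improve the estimated order. But the means become less precise, so a convincing order can come with an SD that is too small. With wide differences and about ten replicates or fewer, fits can also fail outright.

Varieties that nearly always win or lose get huge variances and almost no weight, which likely trims the estimated spread. Alternatively, the spread may be lost before any weighting, because large and very large gaps produce nearly identical ranks. More replication helps either way.

Use about 30 replicates (farms) per variety for genetic-to-residual SD ratios below two, the range expected on farms. Above two, use more, at the cost of a larger trial. You may need over 100.

If your ratio could approach or exceed two, simulate your design at least 30 times at each of several true SDs. Include values well above your estimate, which may itself be too low. Analyze both ranks and unranked values, counting failed fits. If both recover the truth and few fits fail, keep your design. If only the ranks fall short or often fail, add replicates, measure the trait or report only the order. If both miss, revisit the design and analysis. This detects the problem without identifying its cause.

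The bias and the replication guidance are established for simulated single-environment trials with 20 varieties, three per farm and a normally distributed trait. Run the check for substantially different designs too. Once on the same scale, both standard ranking models, Thurstonian and Plackett-Luce, show the shortfall, so switching does not cure it. At ratios around 0.2 or less, SDs from rankings can fall on either side of those from measurements.

The usual analysis is right for measured yields in a balanced trial, and Thurstonian estimates from rankings need no correction at ratios near one with 30 or more replicates. If you need only the variety order, use either ranking model. If you need the genetic SD and expect a ratio above two, replicate well beyond 30 or measure the trait directly.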